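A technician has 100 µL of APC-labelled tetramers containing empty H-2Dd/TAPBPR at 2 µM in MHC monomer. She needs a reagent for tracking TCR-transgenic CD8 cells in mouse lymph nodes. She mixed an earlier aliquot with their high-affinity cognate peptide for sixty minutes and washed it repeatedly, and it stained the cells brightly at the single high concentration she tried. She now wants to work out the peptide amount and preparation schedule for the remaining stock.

Filtration removes only free TAPBPR, so the chaperone left afterwards is whatever peptide has failed to displace. Displacement from H-2Dd is slow, so sixty minutes leaves fewer usable sites per tetramer. Half-maximal staining consequently takes roughly 2.5-fold more reagent, a penalty that saturation hides and that may vary between peptides.

It follows that loading must finish before washing. Her stock contains 100 µL × 2 µM = 0.2 nmol monomer, making a tenfold excess 2 nmol peptide. She should incubate overnight at 4 °C, block with biotin, wash, and confirm by SDS-PAGE that TAPBPR's 45–50 kDa band remains only in a no-peptide control.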